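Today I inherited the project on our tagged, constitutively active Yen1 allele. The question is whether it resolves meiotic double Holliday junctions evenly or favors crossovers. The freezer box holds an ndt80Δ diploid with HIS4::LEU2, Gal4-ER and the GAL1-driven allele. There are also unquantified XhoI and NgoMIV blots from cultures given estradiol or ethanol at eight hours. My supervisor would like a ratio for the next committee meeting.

My first instinct is to subtract the ethanol lanes, but that assumes both flasks make the same background. These cells go on forming breaks while arrested. With ethanol, the newest intermediates become noncrossovers, whereas Yen1 probably cuts some of them first. I would be subtracting noncrossovers that never formed by that route in the induced flask, and an even split could look like nearly pure crossing over.

So I need a full junction pool with nothing flowing in. Removing Sgs1 would compromise the junctions I want to test. I will cross in REC104-FRB and the anchor-away alleles instead, then add 1 µg/mL rapamycin at 80–85% full synapsis, around seven hours.

My pilot must show junctions and both products leveling off with rapamycin alone. If an hour is too short, I will check depletion and wait longer. Only then will I sample, add 4 µM β-estradiol, and follow the culture for four hours. My ratio will be crossovers gained over noncrossovers gained since that sample. With one hotspot, I can tell the committee whether there is a strong bias, but nothing finer.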